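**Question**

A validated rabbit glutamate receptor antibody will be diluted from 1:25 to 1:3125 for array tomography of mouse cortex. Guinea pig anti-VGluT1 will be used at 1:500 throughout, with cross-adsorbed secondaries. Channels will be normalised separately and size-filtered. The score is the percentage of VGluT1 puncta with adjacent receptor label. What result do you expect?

**Model answer**

Cross-reaction between secondaries is unlikely, because they are cross-adsorbed and the hosts differ.

A percentage can conceal a loss, but only if its denominator shrinks too. This happens when synapses are divided by all receptor puncta: that fraction stays roughly flat across a hundredfold dilution while detected synapses decline.

Here the denominator is VGluT1 puncta, stained at a constant concentration and processed independently. Diluting the receptor antibody leaves it alone, so the score follows synapse density.

I therefore expect a fall of about two- to eightfold. Density is the right basis for choosing dilution, with the receptor's own synaptic fraction kept for comparing antibodies. Read this curve as it stands, and choose a dilution before it drops, probably 1:25 to 1:125.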